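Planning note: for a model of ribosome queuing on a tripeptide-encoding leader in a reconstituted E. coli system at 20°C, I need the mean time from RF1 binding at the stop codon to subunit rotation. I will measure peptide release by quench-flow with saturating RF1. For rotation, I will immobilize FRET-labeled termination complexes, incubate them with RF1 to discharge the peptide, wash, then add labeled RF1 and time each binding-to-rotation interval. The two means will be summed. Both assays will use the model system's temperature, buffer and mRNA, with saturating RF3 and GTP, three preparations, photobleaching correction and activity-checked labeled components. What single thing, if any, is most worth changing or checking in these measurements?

We can add two means whatever the shapes of their distributions, provided the intervals are consecutive and the second starts in the state where the first ends. Temperature, buffer and mRNA are matched, and bleaching and label activity are covered, so let's look at that junction.

Our first clock stops at peptide release, with RF1 already accommodated on a nonrotated ribosome. Saturating RF1 makes the initial wait for binding small. Our second clock starts when a fresh RF1 lands on a ribosome that lost its peptide some time ago. Any unlabeled RF1 surviving the wash should mainly cost us events, since it blocks the site. More seriously, the vacant ribosomes now carry deacylated P-site tRNA, so they can rotate spontaneously and interact with RF3 before labeled RF1 arrives.

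The second interval may therefore include RF1 capturing the nonrotated state and accommodating again, which would make our sum too long. It may also include brief encounters in which RF1 never seats properly before rotation, making the sum too short. And if RF3 normally binds, or even drives rotation, while the peptide is still attached, we have treated overlapping processes as sequential. All three preparations could agree closely on the wrong number.

Could the error be negligible? It could if release dominates the total, or if rebound RF1 quickly reaches the same state as the RF1 that performed hydrolysis. We have established neither, and queue length becomes very sensitive to dwell time as ribosome arrival approaches the clearance rate.

The pre-discharge step thus carries a substantial risk of timing a different pathway, and we should drop it. We will immobilize complexes with the tripeptide still attached, add labeled RF1 with RF3 and GTP, and time from the first RF1 binding to rotation on each ribosome. That mean goes directly into the model, with no quench-flow time added.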